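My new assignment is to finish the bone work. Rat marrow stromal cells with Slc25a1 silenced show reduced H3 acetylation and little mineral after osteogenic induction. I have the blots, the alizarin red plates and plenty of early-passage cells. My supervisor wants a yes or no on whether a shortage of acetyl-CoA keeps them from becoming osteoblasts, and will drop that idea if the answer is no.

I could easily deliver a false no by relying on ACSS2 and acetate. That combination aggravates the ciliation defect of export-deficient airway cells, despite the extra acetyl-CoA that ACSS2 provides. Elsewhere acetate can restore histone acetylation, so I can't predict its effect in stromal cells.

Replacing the missing citrate is the fairer test, and it partly works in airway cultures. I'll look for SLC13A5, supply it if needed, and compare cultures with and without citrate after confirming uptake. Citrate binds calcium, so mineral staining alone could mislead me. I'll also read early accessibility and H3K27 acetylation at Runx2 and Sp7, followed by osteoblast marker expression.

I need an Acly knockdown too, plus wild-type and transport-dead carrier add-backs at matched abundance.

Then I can ask about acetate. I'll find out what the medium already provides, and cross ACSS2 with supplementation in normal and silenced cells, watching for harm as well as benefit. Even if that fails, citrate rescue and a matching Acly defect would justify keeping the idea.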